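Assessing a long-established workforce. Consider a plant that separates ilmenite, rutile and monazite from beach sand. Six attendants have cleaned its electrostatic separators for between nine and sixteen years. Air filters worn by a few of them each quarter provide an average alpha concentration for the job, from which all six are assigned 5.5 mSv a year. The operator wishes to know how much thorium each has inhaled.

Years of substantial exposure should have left measurable thorium in these attendants. That permits a check on air figures, which can run severalfold low through missed coarse dust, mixed job groups and underestimated breathing. Verify all three, then measure repeated 24-hour urines or lung burdens, confirming adequate sensitivity. Subtract the background in unexposed controls. Divide by the ICRP model prediction for 1 Bq/day of Type S dust, at the measured particle size, over each attendant's service. Compare the resulting daily intake with air estimates for those years, and reassess anyone whose discrepancy persists.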